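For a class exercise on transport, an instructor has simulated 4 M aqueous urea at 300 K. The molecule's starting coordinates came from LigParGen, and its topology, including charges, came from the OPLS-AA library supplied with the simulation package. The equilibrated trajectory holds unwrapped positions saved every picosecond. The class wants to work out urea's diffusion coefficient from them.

Random collisions give a molecule a displacement variance of 2Dt along each axis. Adding three axes gives a mean-square displacement of 6Dt, so D = slope/6.

That slope would be misleadingly small with LigParGen's calculated charges, which appear to overbind urea, slowing concentrated solutions and turning the crystal amorphous. Here the server supplied only coordinates, and the forces come from tabulated OPLS-AA, so the standard calculation applies.

Average the squared center-of-mass displacements over molecules and time origins, fit the linear region against lag time, and divide the slope by six.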